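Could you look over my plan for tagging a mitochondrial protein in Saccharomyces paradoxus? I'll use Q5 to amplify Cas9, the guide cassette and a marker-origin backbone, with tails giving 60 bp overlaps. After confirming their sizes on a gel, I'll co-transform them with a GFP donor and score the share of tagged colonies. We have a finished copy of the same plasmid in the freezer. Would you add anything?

Add a check of the fragment ends. Yeast can assemble selectable plasmids that lack Cas9, even from right-sized bands. Poor assembly occurs with Phusion-made Cas9, and whether Q5 shares the problem is unknown.

Re-amplify each purified, diluted part using roughly 20-nucleotide primers matching its outermost bases, since your tailed primers would hide absent overlaps. Include the freezer plasmid and a water blank, and trust the run only if the plasmid amplifies and the blank stays empty.

If all parts amplify, keep Q5. If any fails, first try remaking the plasmid parts with PrimeSTAR GXL, despite its lower fidelity, and retest.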